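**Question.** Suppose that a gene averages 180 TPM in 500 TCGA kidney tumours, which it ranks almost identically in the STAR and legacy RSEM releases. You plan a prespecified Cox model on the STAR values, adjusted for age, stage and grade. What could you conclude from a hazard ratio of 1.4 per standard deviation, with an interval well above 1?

**Model answer.** The gene might seem a mere marker of advanced disease, but stage and grade are already in the model.

The interval does rest on one way of processing the data, and uncertainty calculated within a method omits that method's own errors. Repeated simulations of a ring-shaped peptide, for instance, can agree on a wrong shape because all face the same energy barrier.

For this to matter, another defensible method must give different values. With genes near 1 TPM, pipelines can reorder patients enough to change a survival conclusion. This gene is abundant, however, and two pipelines already order the patients alike.

The usual reading therefore stands: higher expression is associated with shorter survival in this cohort, after adjustment. Report the planned model, with a sentence noting that the releases agree.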